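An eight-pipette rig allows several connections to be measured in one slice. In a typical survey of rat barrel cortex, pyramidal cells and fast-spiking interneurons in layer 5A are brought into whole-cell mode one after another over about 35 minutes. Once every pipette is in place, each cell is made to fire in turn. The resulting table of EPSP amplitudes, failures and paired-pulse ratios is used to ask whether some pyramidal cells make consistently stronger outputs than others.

Although these connections are measured together, the first cell has been dialysed for over half an hour and the last hardly at all. At this synapse, presynaptic dialysis appears to increase release probability even with no added chelator. Expect EPSPs to approach twice their starting size within 20–30 minutes, so a ranking of outputs may partly reproduce the patching order.

1. Give every pipette its own break-in timestamp. Where possible, open the interneurons first and test each pyramidal cell immediately.

2. Follow some connections untreated for about 50 minutes, evoking two spikes at 10 Hz every 7–10 seconds. Do this for each age and connection type surveyed. The corresponding layer 2/3 connection stays stable, so one correction cannot serve a whole map.

3. Average amplitudes in five-sweep bins and divide by the mean of the final ten minutes to find the plateau. Within each connection, compare early and late failure fractions and paired-pulse ratios (mean EPSP2 / mean EPSP1). A fall in both alongside growth suggests increased release. Initially unreliable connections show the failure change best.

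4. Identify the responsible cell, because postsynaptic changes can affect those measures too. Keep an interneuron for at least 45 minutes, then open a fresh connected pyramidal cell with a spare pipette. Separately, keep a pyramidal cell and open a fresh interneuron. Expect only the new pyramidal cell to restart growth, but confirm this, as the evidence is limited.

5. Compare outputs at equal times from the responsible cell's break-in. For plateau values, wait 30 minutes and collect 50–100 sweeps, checking that they are flat. Reject recordings whose access resistance changes by more than 15%.

6. Tabulate early and plateau values separately, and check whether the same cells rank highest in both. The early table is probably closer to the intact circuit.

The size and timing given here apply at room temperature with a gluconate-based internal and need remeasuring under other conditions.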